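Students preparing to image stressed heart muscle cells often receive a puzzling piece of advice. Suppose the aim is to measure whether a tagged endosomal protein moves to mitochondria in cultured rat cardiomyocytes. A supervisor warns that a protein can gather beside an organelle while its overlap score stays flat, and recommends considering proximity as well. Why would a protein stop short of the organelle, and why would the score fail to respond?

The score fails for a geometric reason. Overlap counts shared pixels, so a spot just outside the mitochondrial mask earns no more than one across the cell. If the spot enters the region used as background, a normalized intensity actually falls.

The biological reason is unsettled. In fixed human cells exposed to CCCP, overexpressed RalA and RalB mainly form puncta alongside mitochondria. These may be endocytic carriers, or the drug may push vesicles and mitochondria independently toward the nucleus. For another protein in cardiomyocytes, regard this pattern as something to watch for.

The remedy holds whatever the cause. Examine every treatment and plot both intensities along lines crossing the mitochondria. To quantify displaced signal, convert each channel to a binary mask by median filtering, top-hat filtering and thresholding. Average the masks and scan with a window, beginning at 64 × 64 pixels. Multiply each window's mean nonzero value by the lesser of its two channel ratios, then average the nonzero scores.

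Apply this index to treated and vehicle cardiomyocytes wherever the peaks separate, and retain overlap wherever they align.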